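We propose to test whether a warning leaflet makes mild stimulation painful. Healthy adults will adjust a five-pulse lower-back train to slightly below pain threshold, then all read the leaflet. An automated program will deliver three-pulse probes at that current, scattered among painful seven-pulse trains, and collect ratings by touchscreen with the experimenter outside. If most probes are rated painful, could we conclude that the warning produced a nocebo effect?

Reviewers often fear that an experimenter will coax the ratings, but yours is out of the room. My objection is that the baseline is taken with the participant in control and the outcome with that control withdrawn. Surrendering control and predictability probably intensifies pain by itself, and interspersed painful events may do so too. Which is responsible remains uncertain.

Here the handover to the program coincides with the leaflet. Both could raise ratings, so you would overestimate the nocebo effect, or report one where none exists.

A painful majority is quite plausible with no leaflet at all. Self-adjusted currents can hurt on roughly 70 to 80% of test trials despite a subthreshold setting and a drop from five pulses to three. Having people readjust does not eliminate this.

Please randomise participants to the warning or a neutral leaflet, with identical calibration and delivery, and base the claim on that contrast. First pilot the neutral version in the automated sequence, aiming for about half the probes painful. If it exceeds that, try two-pulse probes and pilot again, since this correction has not been validated.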